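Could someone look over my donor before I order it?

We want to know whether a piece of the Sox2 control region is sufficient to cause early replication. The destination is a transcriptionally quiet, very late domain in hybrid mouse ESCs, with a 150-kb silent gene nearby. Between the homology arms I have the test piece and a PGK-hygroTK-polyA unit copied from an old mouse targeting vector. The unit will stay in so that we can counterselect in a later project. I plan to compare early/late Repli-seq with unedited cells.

Make sure that promoter is human PGK. Align it against the human PGK1 and mouse Pgk1 promoters, and replace it if it is mouse, as is likely in an old targeting vector. Mouse PGK is often assumed to be harmless, but on a short hygroTK unit it can make a late domain replicate noticeably earlier. Your comparison would credit that to the Sox2 piece. Human PGK supports selection and rarely alters timing. Avoid CAG, which can cause a larger advance.

Then work through the rest in order.

1. Keep the transcript short, retain the polyA signal, and orient the unit away from that 150-kb gene. Elongation is the likely cause of these shifts, and even human PGK can advance timing when it drives a long gene.
2. Edit only one allele, leaving its homolog as an internal reference.
3. Order a second donor lacking the Sox2 piece, and target it to the same position in the same orientation.
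4. Profile both lines and the parent with biological replicates. Compute log2(early/late) for each allele in 50-kb bins.
5. Calculate advance = (edited − homolog) in the knock-in − (the same allele difference) in the parent. Test each bin and the average over the domain.
6. Check that the cassette alone gives no advance beyond the scatter among replicates. Your site is very late, where two fractions can hide a small shift, so use multi-fraction Repli-seq for this null. If the control moves, excise or redesign the cassette.
7. Run allele-resolved nascent RNA sequencing on both knock-ins and look beyond the polyA signal. An enhancer could stimulate the marker's promoter. If transcription rises, remove the cassette before claiming that the piece acts independently.

The direct evidence for this ranking covers just one locus and cell type, and no universally safe expression level or transcript length is known. Your second donor tells you whether the default works at your site.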